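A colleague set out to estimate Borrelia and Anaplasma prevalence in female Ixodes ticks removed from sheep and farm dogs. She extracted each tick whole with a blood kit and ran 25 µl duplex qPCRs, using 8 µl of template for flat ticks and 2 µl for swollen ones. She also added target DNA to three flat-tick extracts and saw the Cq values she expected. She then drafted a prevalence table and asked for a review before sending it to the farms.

The table is premature, chiefly because of the flat ticks. They came off animals too, and such ticks can give inhibitory extracts without any visible blood. Her three checks offer little reassurance. This inhibition generally knocks out a target completely in a minority of extracts and spares the rest, so three could readily pass by chance. It may also strike only one half of the duplex.

She should move all ticks to duplicate reactions with 2 µl of undiluted template. Findings elsewhere are mixed, so she should also establish what her own assay tolerates. That takes 40–50 negative extracts, from sheep and dogs and from every feeding stage, each run at 2, 5 and 10 µl. The master mix should deliver 10,000 copies of both targets per well, with a spike-only control for comparison. Besides reading Cq, she must count dropouts for each organism and accept only a volume that has none, lower than 2 µl if need be.

Once the 8 µl negatives have been repeated at that volume, she can recalculate the table.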